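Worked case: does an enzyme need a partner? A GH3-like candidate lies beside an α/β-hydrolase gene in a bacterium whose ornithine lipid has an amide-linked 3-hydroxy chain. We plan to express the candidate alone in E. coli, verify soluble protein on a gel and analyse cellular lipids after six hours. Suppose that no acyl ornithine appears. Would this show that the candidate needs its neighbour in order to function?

Moving a gene into a new host separates it from its partners, but also from its accustomed substrates. When both change together, silence cannot be assigned to either one.

In this case, losing the hydrolase coincides with having to rely on E. coli for free fatty acid. An active GH3-like enzyme can be undetectable in these cells, probably because that pool is too small. We might therefore propose an obligatory complex for a protein that needs no such help.

The candidate should first be tested in crude lysate, with 5–10 mM ATP, 10 mM MgCl₂, ornithine and fatty acid dispersed in Triton X-100. Incubate at pH 8 and 30°C for 30–60 minutes, then extract the lipids. Product that depends on ATP and is absent from empty-vector lysate would show that the neighbour is unnecessary for N-acylation. Set up palmitate and the expected hydroxy acid separately. The hydroxy acid can give a far weaker signal, so using it alone could again make a competent enzyme appear to lack a partner.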